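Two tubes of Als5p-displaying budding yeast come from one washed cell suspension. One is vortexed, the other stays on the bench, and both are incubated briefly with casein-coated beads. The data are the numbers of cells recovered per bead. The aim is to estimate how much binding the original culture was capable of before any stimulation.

Each forceful step multiplies Als5p binding. If the culture's level is B, washing makes it wB, and vortexing makes it vwB. These two readings reveal v but cannot separate w from B. One spin with gentle resuspension can bring w close to two, although its size across strains is uncertain.

Therefore, make w equal one by growing cells in buffered medium and assaying them directly, uncentrifuged. To test any exchange, perform it with the culture's own medium and divide the resulting binding by B. Accept it only if that ratio is one within your required precision.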